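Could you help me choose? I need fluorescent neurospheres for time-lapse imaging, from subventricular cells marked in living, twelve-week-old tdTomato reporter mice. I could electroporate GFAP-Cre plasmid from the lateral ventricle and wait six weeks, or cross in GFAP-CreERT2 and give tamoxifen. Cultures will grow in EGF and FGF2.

Your first option assumes that DNA offered from one surface reaches the cells you want. When a route bypasses cells, they carry on unmarked and their lineage seems unproductive. Newborn mice, for instance, are poorly labelled when the inducing drug is fed only to their mother, probably because milk carries too little.

Your uncertain route is the ventricle, and you would get plenty of spheres, essentially none red. Adult electroporation mostly marks the ependymal layer, probably through ease of access, and misses sphere-forming cells even with a GFAP promoter and eight weeks' wait. The marked cells make a few neurons in vivo, but only temporary clusters of 5–10 cells in culture.

Choose GFAP-CreERT2 with tamoxifen, accepting some labelled deeper astrocytes. Pilot about three mice, set a sphere size threshold beforehand, and passage the positives to confirm self-renewal.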